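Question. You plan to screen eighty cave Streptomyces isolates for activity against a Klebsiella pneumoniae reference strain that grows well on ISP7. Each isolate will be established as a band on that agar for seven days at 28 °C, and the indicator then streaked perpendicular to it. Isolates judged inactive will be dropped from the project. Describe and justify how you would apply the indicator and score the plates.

Model answer. A medium intended for Streptomyces might be feared unsuitable for the indicator, but this strain is stated to grow well on it.

The greater risk is that rejection is final and depends on how activity is expected to look. Rules written from familiar examples tend to exclude unfamiliar ones, and leave no record of the error. For instance, pruning every branch labelled non-plant from a classification of gene functions also removes real plant processes filed under headings defined for animals.

The familiar example here is a clearing that begins at the band. However, limited evidence shows that Klebsiella on ISP7 can grow immediately beside an active producer and be suppressed at a distance, for reasons unknown. Measuring only the first gap would drop such isolates and understate the collection's activity.

A gap of 0 mm is consequently not enough to declare an isolate inactive. Adjust the indicator to 0.5 McFarland and swab it evenly in the longest streaks possible, marking their ends. Avoid a small loop, whose diminishing load mimics distant inhibition. Treat producer-free ISP7 plates of the same age identically, and require uniform growth on them. Classify every stretch of each test streak as normal, impaired or absent, with its distances from the band. Retain and retest isolates that inhibit only farther out, and drop an isolate only if its entire streak matches the control.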